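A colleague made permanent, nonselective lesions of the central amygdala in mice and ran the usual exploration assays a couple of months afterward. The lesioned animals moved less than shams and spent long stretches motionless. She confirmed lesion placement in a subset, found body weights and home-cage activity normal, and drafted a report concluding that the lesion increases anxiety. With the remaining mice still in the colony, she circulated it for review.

The draft overlooks epilepsy. The central amygdala is mostly GABAergic, so even a nonselective lesion removes inhibitory neurons, and their chronic loss can produce seizures within a month or two. A seizure can look like freezing, and the suppression afterward reduces movement. Her controls cannot exclude this, because entering a new environment seems to bring on attacks, and she checked activity only at home.

She should first have the videos, including transfers, scored blind for convulsive signs, and check for unexplained deaths. The essential addition is EEG synchronized with video while lesioned and sham mice are transferred and tested, preceded by several baseline days. She should inspect each motionless stretch for spikes or high-amplitude discharges followed by flattening, report how many animals seize, and present exploration both including and excluding seizures and their recovery periods.

How much seizures distort anxiety scores is unmeasured, so her own recordings must guide her. Any surviving difference could still stem from chronic epilepsy. For now, the report should say that lesions reduced exploration and name seizures as a possible cause.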